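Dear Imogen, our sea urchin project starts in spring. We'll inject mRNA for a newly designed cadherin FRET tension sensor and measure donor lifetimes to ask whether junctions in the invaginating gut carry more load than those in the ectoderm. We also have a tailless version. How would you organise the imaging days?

Run sensor, tailless and donor-only embryos together, with vehicle and a contractility inhibitor. Compare means, and check that the tailless protein reaches the same junctions and reads alike in both tissues.

Tailless doesn't automatically mean zero force. Truncated controls show higher FRET for frog and zebrafish cadherins, but two mouse nuclear envelope sensors reverse that order while still responding to relaxation.

For yours, expect a shorter, steady tailless lifetime, with the drug moving the sensor at least partway towards it. Report gut versus ectoderm within the sensor until you see that, then adopt the tailless baseline.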